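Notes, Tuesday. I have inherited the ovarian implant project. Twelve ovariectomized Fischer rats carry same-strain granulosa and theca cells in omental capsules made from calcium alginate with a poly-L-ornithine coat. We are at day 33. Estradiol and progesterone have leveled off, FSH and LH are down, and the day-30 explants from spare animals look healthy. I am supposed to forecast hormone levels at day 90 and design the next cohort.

I should book weekly estradiol assays through day 90 before promising a plateau. With this kind of capsule, estradiol can start slipping around day 40-60 while progesterone holds and FSH and LH stay low. Even the explants can remain intact, viable and nearly free of fibrosis. Nothing I have at day 33 rules that out.

My forecast is therefore flat progesterone, suppressed gonadotropins and a possible partial fall in estradiol that stays above untreated levels. I have no good basis for predicting a progesterone rise. Labs get different results with calcium, and nobody knows why. Uncoated beads under the skin can keep working for 12 weeks, so only my own measurements will settle this.

For the next cohort, I will make otherwise identical capsules with calcium chloride and strontium chloride, choosing the strontium concentration from a pilot of integrity, viability and secretion. Strontium may prevent both visible calcification and the decline, but support is slim. I also need ovary-intact rats and ovariectomized rats with empty capsules of each kind, since strontium can act on bone by itself.

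I will measure all four hormones weekly and protect the day 60-90 samples from budget cuts, because that is where the groups would separate most clearly.

To size any loss, I will calculate R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol in treated and empty-capsule rats on those days. A value near one means output held. I will also fit each rat's slope after day 40 and compare crosslinkers.

Early and late explants will get von Kossa staining. Mineral and falling estradiol confined to calcium would implicate the gel, although stiffness could still be the real cause. If both groups fall or progesterone climbs, I will look into cell loss, oxygen supply and luteinization. I will claim nothing beyond 90 days.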